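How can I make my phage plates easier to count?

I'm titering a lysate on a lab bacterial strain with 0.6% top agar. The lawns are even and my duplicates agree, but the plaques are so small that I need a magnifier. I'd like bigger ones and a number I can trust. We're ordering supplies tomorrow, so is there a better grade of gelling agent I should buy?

**Best answer:** Keep your ordinary agar and halve it to 0.3%. Buying agarose could backfire, since at that concentration its plaques can be half as wide as those in agar, and fewer. Your present titer may also be several times too low, because 0.5–0.75% overlays can suppress counts, and matching duplicates would share that bias. Phages differ, so pour the same dilutions in 0.2%, 0.3% and 0.5% agar with everything else equal. If the count levels off by 0.3%, make that your permanent recipe. If it keeps climbing, use 0.2%, provided it sets.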